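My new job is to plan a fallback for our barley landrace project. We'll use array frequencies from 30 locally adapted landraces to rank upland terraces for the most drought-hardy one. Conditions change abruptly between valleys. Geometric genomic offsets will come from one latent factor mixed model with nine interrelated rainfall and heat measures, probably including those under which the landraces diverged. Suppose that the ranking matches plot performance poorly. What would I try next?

I notice that nine overlapping measures must be untangled from only thirty observations. Whenever inputs shadow each other like this, very different sets of weights explain the data about equally well, and the chosen set is partly luck.

Here those weights are the SNP effects. Their errors would probably penalize some terraces heavily and others hardly at all, steering us away from suitable land. A denser array wouldn't add any new combinations of climate. Still, farmers select and exchange seed, and the evidence I have is simulated, so this diagnosis needs testing in a crop.

I'll try nine models with one standardized variable each, accepting some double-counting in exchange for steadier coefficients. I'll stack their effects as the columns of B, keeping all L filtered SNPs. Each terrace then gets dᵀBᵀBd/L, where d is its difference from the landrace's home on the same scale. Finally I'll refit both versions with each landrace left out. If I'm right, the stacked version should hold its order better and agree more closely with the plots.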